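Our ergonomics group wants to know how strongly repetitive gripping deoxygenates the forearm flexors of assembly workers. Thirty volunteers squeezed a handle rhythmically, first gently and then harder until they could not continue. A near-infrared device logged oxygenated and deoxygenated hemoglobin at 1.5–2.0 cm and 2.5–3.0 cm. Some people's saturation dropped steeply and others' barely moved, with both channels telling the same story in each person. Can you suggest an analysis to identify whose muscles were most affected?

A few millimetres of fat lie inside the tissue sampled by both of your channels, and fat's saturation changes less during exercise than muscle's. Both channels can therefore understate a drop by a similar amount. Multi-distance devices do suppress thin absorbers such as skin pigment, which offset log amplitude without much altering its slope over distance, but that protection does not extend to fat. Your weak responders might just have more of it over the muscle.

Begin by bringing everyone back, including the slim volunteers, to measure adipose thickness exactly where the probe sat. This is the most valuable addition you can make. Without it, you must report that fat's contribution is unknown.

From each channel, obtain total hemoglobin as HbT = HbO + HbR, the oxygenated plus deoxygenated forms with myoglobin included. Then obtain SmO2 = 100 × HbO/HbT. Define the fall as SmO2 during gentle gripping minus SmO2 at exhaustion. Avoid a resting baseline, since the onset of movement can shift both blood flow and tissue shape.

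Next, compare the channels using 100 × (HbT_long − HbT_short)/HbT_short. Fat carries less hemoglobin than muscle, so a value above zero hints at layering that the saturations conceal.

Then run the central test. For each channel, graph the workers' falls against thickness, fit fall = a + b × thickness, and state the confidence interval for b. Smaller falls under thicker fat support dilution. Examine whether sex or fitness could produce the same pattern. If your volunteers span little thickness or the interval is wide, an absent trend does not clear the measurement.

Where the dependence appears, describe the falls as probably attenuated, and take thickness into account before comparing workers. The matching channels show only that it mattered little which one you chose.

Support for this approach is sparse, correlational and drawn from the thigh, so the forearm needs these checks in its own right. They will not convert your readings into pure muscle values.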